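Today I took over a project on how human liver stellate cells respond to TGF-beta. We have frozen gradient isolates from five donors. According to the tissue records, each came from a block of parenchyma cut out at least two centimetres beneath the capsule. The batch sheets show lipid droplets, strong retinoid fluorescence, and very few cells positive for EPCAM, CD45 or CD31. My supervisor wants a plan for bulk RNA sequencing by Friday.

My first question is whether those batch sheets could be missing a large second population. I know that can happen with mouse pancreas, where the whole organ is digested with its mesothelial covering. Mesothelium can end up in the stellate fraction and look acceptable by retinoid, droplets, FABP4 and the usual exclusion markers. With that material, I would measure Msln, Upk1b and GPM6A against Dpt and SCA1, then select on SCA1 if needed.

The liver has mesothelium too, but it lies on the capsule. Our blocks came from at least two centimetres below that, so the covering never went into the digest. I have no reason to build a purification step around it, and the mouse SCA1 gate has no direct human equivalent anyway. I'll use the standard plan.

1. I'll thaw the isolates at matching passage numbers, record viability, and give them equal recovery time, since time on plastic activates stellate cells.
2. I'll repeat the routine staining on spare wells just before treatment, so that our records describe the cells we actually use.
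3. I'll seed each donor's cells into TGF-beta and vehicle wells at the same density. This pairing matters most, because baseline expression can vary considerably between people.
4. I'll keep the medium, dose and exposure time constant, and harvest each pair together.
5. I'll check RNA integrity and confirm by qPCR that a responsive gene such as SERPINE1 has risen.
6. I'll keep both members of each pair in the same library batch, then inspect read quality and sample clustering.
7. I'll model the counts with donor and treatment terms, and control the false discovery rate.

I can send this plan as it stands and interpret the treatment effect as the response of cultured liver stellate cells.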